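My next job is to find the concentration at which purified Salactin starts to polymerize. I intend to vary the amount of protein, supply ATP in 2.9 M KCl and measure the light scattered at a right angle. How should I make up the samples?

A quick run in plain buffer could have me calling good protein inactive. Salactin pellets with ATP in this salt, but can still give no scattering signal. Including PEG yields a critical concentration close to what pelleting gives without it.

So I'll make each dilution with 17.6% PEG 8000 and 3 mM MgATP, leave it for three hours at 37 °C, and measure at 90° and 315 nm. After subtracting blanks with matching PEG and salt, I'll report the point where the curve leaves the baseline as the apparent critical concentration.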